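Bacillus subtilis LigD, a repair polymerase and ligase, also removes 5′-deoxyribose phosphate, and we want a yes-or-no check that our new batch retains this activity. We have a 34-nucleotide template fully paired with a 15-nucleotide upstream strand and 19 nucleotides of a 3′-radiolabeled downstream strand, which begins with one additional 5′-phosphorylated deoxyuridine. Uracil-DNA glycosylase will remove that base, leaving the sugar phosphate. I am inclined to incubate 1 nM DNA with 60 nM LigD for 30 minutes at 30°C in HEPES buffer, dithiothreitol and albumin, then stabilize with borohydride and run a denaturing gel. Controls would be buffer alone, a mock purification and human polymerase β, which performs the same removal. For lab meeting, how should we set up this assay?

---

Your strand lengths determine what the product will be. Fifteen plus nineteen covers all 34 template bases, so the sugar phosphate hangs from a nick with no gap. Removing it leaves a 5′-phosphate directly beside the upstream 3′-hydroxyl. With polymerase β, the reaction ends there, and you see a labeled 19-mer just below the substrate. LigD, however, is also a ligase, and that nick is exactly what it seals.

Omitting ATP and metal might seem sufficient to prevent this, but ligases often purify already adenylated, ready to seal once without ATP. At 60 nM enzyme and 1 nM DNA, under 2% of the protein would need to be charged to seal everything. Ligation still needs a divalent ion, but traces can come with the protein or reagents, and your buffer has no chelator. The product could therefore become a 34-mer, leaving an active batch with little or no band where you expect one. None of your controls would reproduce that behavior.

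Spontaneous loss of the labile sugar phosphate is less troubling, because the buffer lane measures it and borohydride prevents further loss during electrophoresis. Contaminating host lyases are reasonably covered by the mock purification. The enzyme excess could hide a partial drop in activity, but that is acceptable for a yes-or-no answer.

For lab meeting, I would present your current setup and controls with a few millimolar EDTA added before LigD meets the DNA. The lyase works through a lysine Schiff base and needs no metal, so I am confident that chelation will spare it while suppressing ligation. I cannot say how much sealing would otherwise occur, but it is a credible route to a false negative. That addition is only insurance, though, since a sealed strand keeps its label and would be visible higher on the gel. Such a band would need care in interpretation. Joining the upstream strand straight onto the sugar phosphate would give almost the same length without any lyase action. Alkali distinguishes the two, because it cleaves the abasic site that direct joining leaves behind.

Does LigD need its polymerase activity before it can reach the sugar? Your strand lengths remove that worry. With all 34 positions occupied, no nucleotide has to be inserted, so a buffer that cannot support synthesis costs you no necessary step.

You can present the assay essentially as you designed it, and I fully expect it to detect an active preparation. Pass the batch when the faster 19-mer stands clearly above the buffer and mock backgrounds and polymerase β confirms that the substrate works. If appreciable label turns up near full length, check that it survives alkali before including it as product.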